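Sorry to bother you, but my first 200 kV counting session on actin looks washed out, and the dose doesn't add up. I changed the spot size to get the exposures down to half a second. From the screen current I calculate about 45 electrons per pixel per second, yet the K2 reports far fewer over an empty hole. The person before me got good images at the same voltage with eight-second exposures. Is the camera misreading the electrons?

The camera is almost certainly undercounting because the beam is too bright, which is called coincidence loss. The K2 reads 400 frames per second, so your rate puts about one electron on every nine pixels in each frame. Each hit covers several pixels, and overlapping hits get counted as one. Bright areas lose proportionally more counts than dark ones, which explains both the missing dose and the washed-out actin.

Go back to a weaker spot size and aim for about 4 to 5 electrons per physical pixel per second over an empty hole, staying below about 8. Then set the total dose with exposure time. At 1 Å per pixel, a rate of 5 for eight seconds gives 40 e/Å², which you can save as 40 frames of 0.2 seconds so that motion correction handles the drift. Your predecessor's settings would be a good starting point. After changing spot size, check that the beam is centred and parallel, and take a fresh gain reference if yours was made with the bright beam.

To confirm it, step through the spot sizes over a hole and compare the two readings. Their ratio should level off as the beam dims. If a large mismatch remains, check whether the counts are per super-resolution pixel, which makes them four times smaller, and then check the screen calibration and the beam area used in your calculation. If the counts agree but contrast is still poor, look for thinner ice and try about 2 µm underfocus.

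The lost counts can't be restored, so I'd treat this session as screening and recollect on unexposed holes. If you shortened the exposures for throughput, use beam-image shift to collect several holes per stage move instead.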